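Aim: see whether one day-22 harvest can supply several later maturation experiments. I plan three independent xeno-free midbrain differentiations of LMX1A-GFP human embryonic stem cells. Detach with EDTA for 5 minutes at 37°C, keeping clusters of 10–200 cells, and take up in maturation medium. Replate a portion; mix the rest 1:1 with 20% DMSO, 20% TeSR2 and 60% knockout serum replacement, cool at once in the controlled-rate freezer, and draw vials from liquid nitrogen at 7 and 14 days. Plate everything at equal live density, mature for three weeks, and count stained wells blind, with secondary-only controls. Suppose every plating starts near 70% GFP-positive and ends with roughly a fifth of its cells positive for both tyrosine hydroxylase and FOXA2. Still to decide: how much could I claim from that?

I first wonder whether the cryoprotectant reaches the cells in time. Mixing 1:1 gives the usual 10% DMSO, and clusters of 10–200 cells are roughly 25–80 µm across. They should equilibrate within a few minutes at most, while cooling at about 1°C per minute allows some twenty minutes before ice forms. Cooling immediately also limits warm DMSO exposure.

Could freezing selectively kill the progenitors or change their fate? If GFP-positive cells survived half as well as the rest, 70% would fall to about 54%, which isn't seen. GFP lingers for a day or so and could mask an early identity change, but that cannot explain matching tyrosine hydroxylase and FOXA2 fractions three weeks later. Substantial selection therefore seems unlikely.

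Equal live plating would hide unselective losses. Losing half the cells would double the vials needed, but it wouldn't alter this comparison, and my thaw counts will give me that figure.

I could claim that, across three differentiations of this line, a day-22 harvest can be banked and thawed on separate occasions to give about 20% TH/FOXA2-positive cells, similar to fresh replating. That supports supplying several maturation experiments from one harvest. Longer storage should behave similarly in liquid nitrogen, although I have tested only 14 days and measured marker identity, leaving neuronal function untested.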